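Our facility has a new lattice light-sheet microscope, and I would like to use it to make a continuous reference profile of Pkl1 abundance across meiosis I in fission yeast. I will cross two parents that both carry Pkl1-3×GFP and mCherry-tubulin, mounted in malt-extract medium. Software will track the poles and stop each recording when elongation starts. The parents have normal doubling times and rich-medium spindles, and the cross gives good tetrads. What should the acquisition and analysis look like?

That profile would present a partly Pkl1-deficient spindle as the normal reference. With this fusion, expect a shorter spindle during a longer metaphase I, then microtubule protrusions in essentially every anaphase. Rich-medium mitosis can look perfect, and faulty spindles often still yield four spores. Your recordings would also end before the protrusions appeared. The fault lies in the protein, so better optics will not remove it.

1. Most importantly, add a cross with untagged Pkl1 and the same tubulin marker. Image both genotypes identically in meiosis I, malt-extract mitosis and rich-medium mitosis. Vegetative cells beside the zygotes provide the middle condition, which distinguishes medium from division type.

2. List the defects seen when the motor is lost, here chiefly protrusions. Score them in the tubulin images, because pole tracking cannot detect them.

3. Acquire a volume every minute for three to four hours, continuing until each spindle breaks down.

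4. Cut each length trace into assembly, metaphase plateau and anaphase elongation. Within each, compare duration, length, velocity and defect frequency. Blame the tag only for defects exceeding the matched untagged rate. Around 20 cells per group reveal large shifts, but zero defects in n cells only caps the frequency near 3/n, or 15% for 20.

5. Measure abundance only in a phase that matches the control. For Pkl1, this should be the end of assembly, one minute before the plateau. Make sum projections, integrate line scans along the spindle, and calculate (GFP minus background)/(tubulin minus background). This allows for the extra tubulin in meiotic spindles.

6. Confirm metaphase and anaphase behavior in untagged cells. A full abundance profile will need another tag that passes these comparisons.

Report that a partly functional fusion may not reflect native levels. Experience covers only a few constructs, so test any replacement in the same way.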